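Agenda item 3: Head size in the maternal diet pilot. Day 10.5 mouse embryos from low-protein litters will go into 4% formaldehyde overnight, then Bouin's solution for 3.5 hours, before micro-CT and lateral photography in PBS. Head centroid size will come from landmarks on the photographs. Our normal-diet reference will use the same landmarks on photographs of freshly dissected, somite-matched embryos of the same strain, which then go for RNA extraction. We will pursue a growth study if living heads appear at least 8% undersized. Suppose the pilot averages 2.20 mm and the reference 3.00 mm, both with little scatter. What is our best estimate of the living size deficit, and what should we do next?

The raw gap is 0.80 mm in 3.00, or about 27%, but diet and processing change together here. Our 8% threshold corresponds to a living head of 2.76 mm, which would reach 2.20 mm by shrinking 20%. A completely normal head would get there by shrinking 27%. We need to judge whether fixation could plausibly do that much.

For firm adult tissue in formaldehyde alone, we might expect a few percent and dismiss the worry. A day 10.5 head, however, is mostly watery mesenchyme and thin neuroepithelium around fluid-filled vesicles. Bouin's is strongly acidic and hypertonic, and its picric acid coagulates protein. It diffuses across a millimetre in tens of minutes, so 3.5 hours exposes the whole head. Prior formaldehyde need not prevent contraction, and returning to PBS need not reverse it. Linear losses of 15% to 30% seem credible, and centroid size scales directly with them. Results differ between labs, however, on how much Bouin's shrinks such tissue.

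At 15% shrinkage, our living heads would have been 2.59 mm, a 14% deficit. At 25%, they would have been 2.93 mm, a 2% deficit, and at 30% slightly larger than the reference. The middle of that range gives about 5%, with uncertainty spanning both zero and our threshold. Little scatter does not help, because uniform shrinkage also gives tight measurements. Somite matching handles stage and shared landmarks handle the measurement definition, but neither touches fixation, and micro-CT would measure the same shrunken tissue.

Our best estimate is a small living deficit, roughly 5% and quite possibly zero, held with low confidence because fixation could explain the entire 27% gap. We should not launch the growth study on these numbers. Next, we photograph somite-matched embryos from several low-protein litters freshly dissected, exactly like the reference, to measure the living difference directly.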